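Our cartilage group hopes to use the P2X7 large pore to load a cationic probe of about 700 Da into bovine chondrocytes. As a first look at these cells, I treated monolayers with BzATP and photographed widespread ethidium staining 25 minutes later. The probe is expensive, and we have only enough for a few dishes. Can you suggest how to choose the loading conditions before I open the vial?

A membrane that admits ethidium may still exclude larger cations, even when as many cells stain as in a true pore-forming culture. Your photographs therefore leave open whether the pore you need is there.

Keep the vial closed and compare ethidium with the larger TO-PRO-3. Use parallel dishes of chondrocytes and a known pore-forming line, giving each dye vehicle, BzATP, and BzATP with a selective antagonist. Follow them every few seconds for 25 minutes at 37°C and constant pH. Count firmly attached cells that rise above the relevant vehicle mean plus three standard deviations, and note when they do. A late start is invisible in a final photograph and matters for loading time.

Proceed if both dyes enter in an antagonist-sensitive way, after checking survival at about 20 hours. If TO-PRO-3 enters only the control, you have no detectable large pore in those conditions, so try stronger or longer stimulation. If it enters neither, check the assay. Since charge matters as well as size, confirm success with one dish of the actual probe.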